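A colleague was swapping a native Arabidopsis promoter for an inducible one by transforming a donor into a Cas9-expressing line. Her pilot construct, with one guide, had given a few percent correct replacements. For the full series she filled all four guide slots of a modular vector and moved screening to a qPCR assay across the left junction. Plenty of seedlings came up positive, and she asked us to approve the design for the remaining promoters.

I would return to the pilot design. Once one guide targets efficiently, extra cassettes, identical or different, may add no cutting and can reduce precise replacements severalfold. Junction positives can stay just as common, so her qPCR would miss the loss. She should count only plants in which primers outside both homology arms amplify the correct full-length allele. Extra cassettes are worth considering where single guides target poorly. The evidence is limited and labs disagree, so she should check by transforming both designs together and comparing their precise counts.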